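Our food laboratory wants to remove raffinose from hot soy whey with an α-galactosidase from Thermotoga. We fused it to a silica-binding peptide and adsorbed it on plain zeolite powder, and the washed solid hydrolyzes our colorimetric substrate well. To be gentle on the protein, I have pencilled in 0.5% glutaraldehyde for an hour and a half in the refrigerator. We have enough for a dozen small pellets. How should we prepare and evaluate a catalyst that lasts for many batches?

The detail that matters is the plain zeolite, which has no amines for glutaraldehyde to react with. Your peptide binds reversibly, so the enzyme becomes permanently attached only when neighboring proteins are joined into a network. A short, chilled exposure to 0.5% may leave something like half of it free to come off. Expect to need about 10%.

1. Load each 5 mg portion of zeolite with about 20 µg of enzyme. Wash in 50 mM phosphate, pH 6, and record the starting activity.

2. Prepare 0%, 0.5%, 3% and 10% glutaraldehyde in that buffer, allowing 100 µL per pellet. The stock volume is the final volume multiplied by the target concentration and divided by the stock concentration. With 25% stock, that means 0, 2, 12 and 40 µL. Work in a fume hood.

3. Rotate the suspensions at 4 °C for 1.5 hours, then give each three 500 µL buffer washes.

4. Expose an aliquot of each to 1 M betaine, pH 6, three times for five minutes at room temperature, saving the liquid. This is the decisive test, since the peptide alone survives ordinary washing. The 0% sample should give up its enzyme.

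5. Assay the liquids and solids against the starting activity. Active eluate means that more crosslinking is needed. A deficit in their combined activity points to inactivation or hindered diffusion. Select the weakest treatment that prevents release while preserving activity.

6. Run successive hot batches of soy whey and measure raffinose removal. Include the uncrosslinked catalyst, which may do better in early batches.

Strong treatment can produce clumps tens of micrometers across. They are easier to collect but may limit access for raffinose. The 10% figure rests on a few glycosidases and is not an established optimum, so let your own series decide, and repeat it if you make the treatment longer, warmer or more alkaline.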